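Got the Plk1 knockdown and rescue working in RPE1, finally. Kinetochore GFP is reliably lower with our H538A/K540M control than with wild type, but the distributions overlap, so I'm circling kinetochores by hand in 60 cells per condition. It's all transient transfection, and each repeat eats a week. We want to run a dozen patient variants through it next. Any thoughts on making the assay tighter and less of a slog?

I'd make stable, inducible lines before starting the variants, since uneven transient expression is probably your main source of spread.

1. Put siRNA-resistant GFP-Plk1 into a doxycycline-inducible lentivirus, infect at an MOI below 0.3 and sort pools for matched, near-endogenous expression. Allow about a month. Check your marker, as hTERT-RPE1 often already resists puromycin and hygromycin.
2. Compare cells at the same stage. Two to four hours in 3.3 µM nocodazole removes the variation from microtubule attachment.
3. Automate the circling. Stain with CREST or anti-CENP-C, segment that channel in CellProfiler or Fiji, and measure GFP in slightly expanded masks. This also avoids favouring bright kinetochores.
4. Subtract local background and normalise to the centromere marker, taking one median per cell. Plot that against cytoplasmic GFP to reveal any expression effect.
5. Use glass-bottom 96-well plates, with wild type and H538A/K540M on each. Scale variants between those controls and treat three independent experiments as your replicates.

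Try the expression plot on your existing images first. If the controls separate at matched GFP levels, an expression gate plus automation may be enough to screen transiently, saving stable lines for the interesting variants. Blot those too, because an unstable protein can look like a docking defect.

If the controls still overlap, H538A/K540M may retain some docking, as its budding yeast equivalent does at cohesin. That may not hold at human kinetochores, so check whether adding W414F to disrupt the peptide-binding cleft lowers your baseline at matched expression.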